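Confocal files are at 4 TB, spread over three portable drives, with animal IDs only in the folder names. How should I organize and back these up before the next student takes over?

Copy everything to your institution's managed storage before reorganizing, since those drives may hold your only copies. Ask for 6 to 8 TB, copy each drive intact, and verify with checksums using a tool such as rclone.

Next, export a list of every file with its full original path, because moving a file could currently separate it from its animal ID. Turn that into a spreadsheet with one row per image, giving animal ID, date, region, stain per channel and new path. A second sheet should list each animal's sex, age, treatment and notebook reference.

Arrange the data by project, animal and imaging session, with raw files read-only and analysis kept separately. Keep the native microscope format for its metadata. I'd leave existing filenames alone, as renaming can break multifile datasets and analysis links, but put the animal ID in all new ones.

Aim for three copies, such as the server, an institutional cloud or offsite archive, and an unplugged 8 TB drive. Automate the backups, and test a restore before retiring the portables. Make the PI the owner so access outlasts student accounts.

Finally, write a one-page README and have the new student trace one figure back to its raw files while you're still around.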